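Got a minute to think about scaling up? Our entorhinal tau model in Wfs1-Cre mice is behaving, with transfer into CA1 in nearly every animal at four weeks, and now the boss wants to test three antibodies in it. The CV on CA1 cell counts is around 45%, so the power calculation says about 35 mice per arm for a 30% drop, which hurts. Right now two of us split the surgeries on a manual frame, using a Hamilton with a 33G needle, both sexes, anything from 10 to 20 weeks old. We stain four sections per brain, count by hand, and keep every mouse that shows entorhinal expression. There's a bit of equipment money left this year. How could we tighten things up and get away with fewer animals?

Much of that scatter is probably injection variability, since your inclusion rule treats weak, strong and misplaced hits alike. Measure entorhinal human tau in your existing brains and plot CA1 counts against it, marking surgeon, sex and age. If starter expression explains half the variance, using it as a covariate roughly halves your numbers. Antibodies could alter entorhinal tau too, so use vector RNA or a reporter for that adjustment in the trial.

Map injection depth as well. Even in Wfs1-Cre mice, landing about 0.4 mm too ventral can shift spread from CA1 toward the dentate gyrus, so check whether your low counts go with deeper injections and dentate tau.

I'd spend the money on a nanoliter injector with pulled glass pipettes, which reduce reflux, then a digital frame readout. Buy the readout first if depth varies. Level the skull carefully, use one virus lot, inject at 50 to 100 nl/min and wait ten minutes before withdrawing. Have both surgeons agree on a depth zero and compare dye injections first.

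Narrow the ages to 12 to 14 weeks, keep both sexes, and randomize within sex and surgeon. Set dorsal placement and minimum coverage criteria beforehand and apply them blind to treatment and hippocampal staining. Count eight to ten evenly spaced sections in QuPath, checked against hand counts, with all arms in every staining batch.

A CV of 30% would mean about 17 mice per arm, and 25% about 12, before allowing for exclusions and three comparisons. Confirm the gain in about ten mice, then share one isotype control group, about 1.7 times the size of each antibody arm. If the CV stays high, rank the antibodies in a cell uptake assay and test only the best.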